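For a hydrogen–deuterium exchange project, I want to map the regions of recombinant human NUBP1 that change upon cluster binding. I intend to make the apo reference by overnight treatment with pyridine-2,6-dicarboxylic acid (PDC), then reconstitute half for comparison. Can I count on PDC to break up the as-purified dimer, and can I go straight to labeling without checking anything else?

Yes, PDC converts the colorless NUBP1 dimer to monomer, and that monomer dimerizes upon cluster binding. Use 100 mM PDC in 25 mM MOPS, pH 7.0, overnight at room temperature. An untreated reference could conceal interface protection because its subunits are already paired.

You still need to characterize what you label. Run treated, untreated and salt-matched mock samples at equal concentration on gel filtration in 5 mM DTT, together with a folded mutant lacking the two C-terminal cysteines. A monomer peak does not show that all metal is gone, so measure metal if you intend to claim that.

Remove PDC before anaerobic reconstitution, and confirm that dimer returns only with sulfide and the intact site. Expect slightly more than half to dimerize. Most of those dimers seem to hold only N-terminal clusters, so brown color cannot justify assigning protection to an occupied bridge. Bridging cluster also disappears over hours, even without oxygen.

Use the verified monomer as your reference, and label the loaded sample immediately after desalting, with size, iron and sulfide measured in parallel.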